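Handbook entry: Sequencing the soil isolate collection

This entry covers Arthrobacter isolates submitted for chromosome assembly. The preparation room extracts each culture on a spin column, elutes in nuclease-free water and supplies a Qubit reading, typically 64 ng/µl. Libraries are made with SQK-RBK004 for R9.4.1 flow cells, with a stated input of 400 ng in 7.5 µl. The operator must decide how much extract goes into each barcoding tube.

Rapid barcoding reads come from a transposase reaction that receives both the DNA and its solvent.

1. Check the elution liquid, because Qiagen EZ1 buffer reportedly inhibits preparation above 2 µl. These extracts are in water, so the entire 7.5 µl is available.
2. Divide 400 by the concentration, since there is no reason to reduce the input. At 64 ng/µl, pipette 6.25 µl.
3. Add 1.25 µl of nuclease-free water to reach the required volume, then barcode as usual.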